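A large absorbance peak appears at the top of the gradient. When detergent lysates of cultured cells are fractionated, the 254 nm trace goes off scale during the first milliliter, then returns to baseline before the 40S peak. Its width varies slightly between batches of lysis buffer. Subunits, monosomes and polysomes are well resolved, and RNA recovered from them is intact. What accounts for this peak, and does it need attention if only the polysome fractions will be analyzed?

The peak is normal and needs no attention for your polysome analysis. It is everything in the lysate that absorbs ultraviolet light but sediments too slowly to enter the gradient. A return to baseline before the 40S peak, good resolution and intact RNA all show that the preparation is working.

There are three main contributors:

1. Detergent is usually the largest if you use Triton X-100, NP-40 or IGEPAL CA-630, whose aromatic rings absorb strongly at the usual 0.5 to 1%. Small errors in pipetting the viscous stock would explain the variation between batches, and working from a 10% stock reduces them.
2. Soluble cell contents, including free nucleotides, tRNA and protein, produce a sizeable peak with any buffer. This part scales with the amount of lysate loaded.
3. Other additives can contribute, particularly DTT as it oxidizes and vanadyl ribonucleoside complexes if you use them. Adding DTT fresh keeps its contribution low.

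If you want to know how much comes from the buffer, load the same volume of lysis buffer alone on a spare gradient, which can double as your balance tube. Whatever appears at the top is buffer, and the remainder in your samples comes from the cells.

The one place this can affect your results is in equalizing loads by lysate A260, because the same substances inflate that reading. Blank against the same batch of lysis buffer at the same dilution, or use an RNA-specific fluorescent assay. Also leave the top peak out when integrating the trace, and set the detector sensitivity to suit the polysomes, letting the first milliliter go off scale.

It would only be worth changing something if the peak began to overlap the 40S, or if you needed a readable trace of the free fraction. A smaller loading volume helps with the first, and a detergent with little ultraviolet absorbance, such as dodecyl maltoside, helps with the second. Otherwise, carry on as you are.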